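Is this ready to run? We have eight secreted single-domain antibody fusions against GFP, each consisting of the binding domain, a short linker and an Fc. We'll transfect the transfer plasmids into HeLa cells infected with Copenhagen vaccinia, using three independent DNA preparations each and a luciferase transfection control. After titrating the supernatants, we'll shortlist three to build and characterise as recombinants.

Uneven DNA delivery is the obvious concern, but your independent preparations and luciferase control cover it.

You are also letting a quick expression format speak for the final one, which misleads when candidates lose yield unequally on transfer. Collagen-containing surfactant protein D fusions can do this, winning as plasmids but expressing poorly from the genome, for unknown reasons. Those call for building a collagen-free virus beside the winner.

Your candidates, however, are all antibody fusions without collagen. Experience with antibodies, though limited, is that they transfer as predicted, and you are asking the screen only for a shortlist. There is no extra scaffold to add, so run it as written and take your top three forward.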